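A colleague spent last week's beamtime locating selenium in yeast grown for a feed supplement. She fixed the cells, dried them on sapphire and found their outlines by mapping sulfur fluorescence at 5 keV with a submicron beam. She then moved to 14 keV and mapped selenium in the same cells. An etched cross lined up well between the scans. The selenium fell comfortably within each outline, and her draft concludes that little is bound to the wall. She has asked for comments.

The conclusion is not yet supported, chiefly because of the scan order. Fixed, dried cells may contract under a 5 keV beam, possibly from radiation dose. If these did, wall-bound selenium would have moved inside the recorded outline before she measured it. The cross would still align perfectly, because it belongs to the sapphire.

I recommend repeating the measurement on unexposed yeast with the order reversed. She should focus on spare cells, photograph the chosen ones and complete all their selenium maps. Sulfur should come last, at the shortest dwell that shows an edge. A second set of photographs will reveal any size change. That check matters because experience varies between laboratories, and her yeast may prove stable.

Meanwhile, she can fit zinc from the existing 14 keV spectra, if she saved them. Should the zinc and sulfur edges differ by more than about one beam width, she should judge selenium against zinc alone. If zinc outlines the cells well, the repeat needs no sulfur scan.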